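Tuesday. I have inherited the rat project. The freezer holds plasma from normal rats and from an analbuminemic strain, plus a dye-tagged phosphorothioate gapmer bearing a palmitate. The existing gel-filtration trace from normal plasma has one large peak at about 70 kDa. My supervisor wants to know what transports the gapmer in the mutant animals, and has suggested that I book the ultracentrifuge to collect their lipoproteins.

My first thought is that the grease will find lipoproteins once albumin is gone. But that ignores the backbone, which binds proteins by itself. Histidine-rich glycoprotein (HRG) can bind it at low-nanomolar concentrations and is roughly albumin's size. I cannot even be sure that the existing peak is all albumin.

So I need a complete ranking before I collect anything. I will get dissociation constants for HRG, transferrin, albumin, HDL and LDL, with and without the palmitate. Dividing each molar site concentration by its Kd gives a weight, w, and each trace-level share is roughly w/(1 + Σw).

For the mutants, I will drop albumin and measure everything else afresh, since other proteins and lipoproteins may rise in compensation. Then I will total the shares by elution window. The peak could well remain at 70 kDa.

The evidence for that is thin and comes from mice, so I will run whole mutant plasma beside free probe and unconjugated gapmer. If the peak stays, removing HRG and adding it back will test my guess.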